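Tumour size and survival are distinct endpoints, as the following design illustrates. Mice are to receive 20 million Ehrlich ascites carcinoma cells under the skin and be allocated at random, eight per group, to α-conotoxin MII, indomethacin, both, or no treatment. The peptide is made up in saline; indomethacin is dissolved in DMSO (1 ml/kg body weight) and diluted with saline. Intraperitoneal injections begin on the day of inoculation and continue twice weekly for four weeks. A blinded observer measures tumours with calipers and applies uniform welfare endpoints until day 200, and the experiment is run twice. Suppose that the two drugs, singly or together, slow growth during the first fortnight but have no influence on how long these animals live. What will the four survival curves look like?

A Kaplan–Meier curve starts at 100% and steps down whenever an animal dies or reaches a welfare endpoint. With eight mice, each loss lowers it by 12.5 percentage points. The curve records only when those events occur, so a tumour that is smaller on day 14 leaves no mark on it if growth later catches up and the endpoint arrives at the usual time.

Only the two indomethacin groups receive DMSO, so we should consider whether the solvent could separate the curves. At 1 ml/kg, a 25 g mouse receives 25 μl per injection, roughly a tenth of an acutely lethal dose. It is diluted, given just eight times and largely cleared between injections. To shift survival visibly, it would have to cause lasting harm or durably restrain a tumour seeded with 20 million cells, and neither is likely at this exposure.

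The four curves will therefore largely overlap. Each will stay level while the tumours establish, then descend over about the same period, with similar median survival. Chance will make the steps cross, and one group may retain a late survivor, but a log-rank test should usually find no significant difference, and the order of the groups need not repeat in the second experiment. The drugs' early benefit will appear in the caliper measurements alone.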